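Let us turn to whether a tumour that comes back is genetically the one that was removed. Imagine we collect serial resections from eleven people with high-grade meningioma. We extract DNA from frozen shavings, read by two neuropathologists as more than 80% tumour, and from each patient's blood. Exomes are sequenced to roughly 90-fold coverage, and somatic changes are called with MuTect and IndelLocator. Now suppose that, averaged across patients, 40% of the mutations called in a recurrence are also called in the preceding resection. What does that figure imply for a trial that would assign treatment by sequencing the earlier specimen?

It implies that the earlier specimen is an incomplete guide to the tumour we would be treating. On average, 60% of the mutations in a recurrence were not called in the preceding resection, so we should assign treatment from the recurrent tissue wherever we can obtain it.

We might wonder whether normal cells have diluted the mutant reads, making shared mutations look new. At 80% purity, however, a heterozygous mutation carried by every tumour cell in a diploid region should appear in about 40% of reads, or roughly 36 of our 90. Even if the pathologists were generous and purity were only 60%, we would expect about 27. MuTect readily detects either. To lose such mutations routinely, we would need samples consisting overwhelmingly of normal cells, and ours are nothing like that. We will miss some mutations confined to small subclones, but we would miss most of those in pure tumour too. Contamination cannot plausibly account for a difference this large.

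The shared mutations tell us that the two tumours have a common ancestry. The remainder may have arisen since surgery, or expanded from cells that were rare or lay outside the piece we sampled. In either case, the old specimen did not reveal them. Many will be passengers, so we cannot conclude that 60% of patients would be misassigned, and an early driver such as NF2 loss may well persist. For our trial, though, we should confirm the target in the recurrence before assigning the drug.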